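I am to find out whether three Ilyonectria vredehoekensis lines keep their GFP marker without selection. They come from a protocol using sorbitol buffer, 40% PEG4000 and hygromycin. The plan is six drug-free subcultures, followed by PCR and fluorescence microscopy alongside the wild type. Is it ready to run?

The protocol relies on one concentrated supporting ingredient, which makes me pause. When something is that abundant, its small side effects can throttle the main process. In this species, sorbitol does serve transformation poorly. Mannitol at 200 g/L, with the same PEG, gives roughly thirty times more colonies, though nobody knows why.

That would mislead me if I were judging how readily the fungus transforms, or budgeting for new lines. But my question concerns three lines that already exist. Sorbitol may well have made them scarce, and however many others were missed, these three will either keep their marker or lose it.

The plan can go ahead unchanged. I'll pass each line six times, test it by PCR and fluorescence against the wild type, and report the outcome line by line, without remaking anything in mannitol.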